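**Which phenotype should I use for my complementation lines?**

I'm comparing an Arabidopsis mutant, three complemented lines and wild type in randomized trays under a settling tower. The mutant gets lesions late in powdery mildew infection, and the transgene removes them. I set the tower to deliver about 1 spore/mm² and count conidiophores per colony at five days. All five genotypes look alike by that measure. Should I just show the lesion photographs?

**Best answer**

Load the tower more heavily and wait longer first. Your mutant could have resistance that this assay cannot see. At low density, lesions may be small and arrive after harvest, so every genotype offers the mildew living tissue.

Expose all five genotypes together to about 100 conidia/mm², with agar-coated coverslips in each tray to confirm delivery. After seven days, take a leaf from each of at least ten plants per genotype and stain with trypan blue. You won't be able to distinguish colonies, so count mature conidiophores in five random fields per leaf and divide by their combined area. Dead and empty fields count too. Repeat with a fresh tower run.

Keep your current setup as the early-growth comparison. Lower late sporulation in the mutant, restored by the transgene, would link the gene to resistance without proving that the lesions are responsible.

The dose and day haven't been established across many mutants. Watch when your lesions start, and aim to harvest about three days afterward.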